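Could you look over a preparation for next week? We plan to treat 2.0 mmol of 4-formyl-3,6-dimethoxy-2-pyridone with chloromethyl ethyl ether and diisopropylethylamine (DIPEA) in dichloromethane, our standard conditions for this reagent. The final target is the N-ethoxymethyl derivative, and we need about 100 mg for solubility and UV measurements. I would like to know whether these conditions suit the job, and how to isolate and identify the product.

Your conditions suit the job. With this aldehyde, DIPEA in dichloromethane favours alkylation on nitrogen over oxygen by about 4:1.

That preference causes trouble when the group is installed as protection before an LDA-mediated addition to a ketone. In the quinoline-linked derivative of this pyridone, the O-isomer adds and the N-isomer fails, so that route calls for DIPEA in DMF without silver, which favours oxygen. Your synthesis ends at the N-ethoxymethyl compound, however, so the major product in dichloromethane is the one you want.

1. Set up dry glassware under nitrogen in a fume hood. Chloromethyl ethyl ether must be handled as a volatile carcinogen.
2. Stir the pyridone (366 mg, 2.0 mmol) in about 6.7 mL of dry dichloromethane, giving roughly 0.3 M.
3. Add DIPEA (0.70 mL, 2 equivalents), then chloromethyl ethyl ether (0.56 mL, 3 equivalents) dropwise.
4. Stir at room temperature and follow the reaction by TLC, continuing until the pyridone is consumed.
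5. Still in the hood, stir with saturated aqueous sodium bicarbonate to destroy the excess reagent. Separate the layers, extract with more dichloromethane, then dry and concentrate the combined extracts.
6. Separate the isomers on silica, starting with 9:1 hexanes/ethyl acetate and raising the polarity as needed. Expect about a fifth of the alkylated material to be the O-ether, and keep both sets of fractions until they are assigned.
7. Record a carbon NMR or HSQC spectrum. The methylene between nitrogen and oxygen in your target is expected around 71–78 ppm, whereas the corresponding carbon in the O-ether appears near 91 ppm. Confirm the attachment to nitrogen by HMBC.

Your scale corresponds to about 480 mg in theory, which leaves ample room for the minor isomer and purification losses. Go ahead with DIPEA in dichloromethane.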